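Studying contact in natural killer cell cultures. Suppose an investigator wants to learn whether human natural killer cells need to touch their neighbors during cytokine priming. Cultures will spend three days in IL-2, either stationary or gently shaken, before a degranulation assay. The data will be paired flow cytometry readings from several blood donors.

Measure CD25 and ICAM-1 in identical stationary and shaken plates, equally seeded and fed, before ascribing any difference to contact. In activated human CD4+ T cells, rocking can lower both despite IL-2, with plate format a possible contributor, so degranulation alone could confuse altered cells with separated ones. Results differ between laboratories, so calculate log2(shaken / stationary intensity) for each donor's untreated, live natural killer cells. When both markers are stable, retain the planned comparison. When either shifts, report agitation and cell state as possible causes alongside lost contact.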